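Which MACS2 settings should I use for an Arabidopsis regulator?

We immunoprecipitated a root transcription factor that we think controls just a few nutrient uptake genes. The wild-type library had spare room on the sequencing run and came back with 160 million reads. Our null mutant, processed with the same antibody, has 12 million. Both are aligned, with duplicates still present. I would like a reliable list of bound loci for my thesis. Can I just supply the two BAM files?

Thin the wild-type file first. With few sites and a ChIP over ten times deeper than its control, the whole library may give only half the peaks that smaller random samples give. MACS2's built-in scaling does not substitute for that sampling.

1. Make five subsets of 16 million reads using `samtools view -b -s 11.1`, changing the seed before the decimal point. Leave duplicates in until afterward.
2. Call each against the mutant at q = 0.05.
3. Call the whole library for comparison. This behavior is documented for only one factor in an early MACS2 version, so check yours. If it finds fewer peaks, work from the subsets.
4. Test completeness by recalling the subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length. Most candidates will be noise.
5. Keep those consistently passing an irreproducible discovery rate of 0.01 across all subset pairs.

Agreement with step 2 suggests that strict thresholds are not hiding sites. If the lists differ, vary the subset depth. Confirm the loci in independently grown plants.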